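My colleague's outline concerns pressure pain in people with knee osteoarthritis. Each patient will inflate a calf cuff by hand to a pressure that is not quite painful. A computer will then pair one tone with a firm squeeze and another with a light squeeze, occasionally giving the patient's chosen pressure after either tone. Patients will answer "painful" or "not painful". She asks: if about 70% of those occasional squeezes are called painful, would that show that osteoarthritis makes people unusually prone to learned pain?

That figure alone would not show it. The argument assumes that the chosen pressure would otherwise hurt no more than half the time during the task, and the outline never measures this.

Healthy young adults undergoing conditioning with lower-back electrical pulses call a train painful on around three quarters of test trials after setting it just below threshold themselves. Cuff pressure in patients may behave differently, so treat this as a risk to check. Your calibration and task differ in who controls the squeeze, how predictable it is, and what surrounds it, and a high overall rate would not tell you which difference mattered.

I recommend these changes:

1. Pilot the chosen pressure in the actual task, with automatic inflation, both tones, and the firm and light squeezes. This is the most important addition, because repeating the hand adjustment cannot tell you how the probe feels at test.
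2. Calculate the proportion of probes called painful after each tone, and average the two. Aim for about 50%, checking each block and after any recalibration.
3. If the rate stays near half, keep the procedure. If it is far higher, ask patients to stop at a lower sensation level and run the pilot again.
4. After any reduction, confirm that the firm conditioning squeeze is still painful.
5. Use the same probe pressure after both tones. Define learning for each patient as the proportion painful after the firm-squeeze tone minus the proportion after the light-squeeze tone. A rate of 70% after both would give no evidence of cue-specific learning.
6. To claim that patients are unusual, include a matched group without osteoarthritis, pilot the probe in them too, and compare the tone differences between groups.

Run the pilot first, and base the conclusion on that comparison of differences.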